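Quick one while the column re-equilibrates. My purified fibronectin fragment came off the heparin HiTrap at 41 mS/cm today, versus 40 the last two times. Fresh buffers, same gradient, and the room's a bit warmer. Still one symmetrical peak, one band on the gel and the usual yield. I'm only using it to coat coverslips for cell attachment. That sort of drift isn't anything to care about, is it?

No, a 1 mS/cm shift is ordinary variation. Conductivity rises about 2% per °C unless the monitor compensates, and fresh buffers always differ slightly. With the same peak shape, band and yield, pool it and coat as usual.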